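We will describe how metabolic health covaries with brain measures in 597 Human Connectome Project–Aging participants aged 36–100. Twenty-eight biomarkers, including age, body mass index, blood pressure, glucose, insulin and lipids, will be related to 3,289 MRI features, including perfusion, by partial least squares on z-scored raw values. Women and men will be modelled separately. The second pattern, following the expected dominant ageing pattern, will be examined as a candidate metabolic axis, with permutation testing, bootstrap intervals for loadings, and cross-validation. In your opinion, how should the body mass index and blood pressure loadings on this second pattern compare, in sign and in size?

The second pattern describes covariance remaining after the dominant ageing pattern, so each loading depends on what that variable shares with the brain beyond age. Body mass index usually has a weak relationship with age across this range and is closely tied to insulin, glucose, triglycerides and low HDL cholesterol. Most of its variation remains available to a metabolic pattern, plausibly paired with lower perfusion. Blood pressure belongs to the same cluster, but more loosely. Systolic pressure rises with age and will load partly on the first pattern, while treatment and momentary variation weaken both pressure readings as markers of metabolic health. Z-scoring removes differences in units but preserves these differences in correlation.

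One concern is that curved age trends could survive the first pattern and masquerade as metabolism. Body mass index and diastolic pressure often peak in midlife or early old age, while some brain changes accelerate late. To dominate, however, this curvature would have to rival the metabolic variation among people of the same age. It probably accounts for only a few per cent of the variance in body mass index, as a rough estimate, whereas adiposity, insulin and lipids covary substantially within age groups. Some contamination is plausible, but a wholly spurious axis is unlikely. Plotting second-pattern scores against age and refitting after spline adjustment would check this.

Body mass index and blood pressure should therefore load with the same sign, with body mass index clearly larger and among the leading variables. Rough expectations for correlation loadings are 0.5 to 0.8 for body mass index and 0.2 to 0.4 for pressure, with both opposing HDL and perfusion. The ordering should hold in both sexes, although pressure intervals may include zero with roughly 300 people per model. The overall sign is arbitrary, so the two models must be aligned before comparison.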